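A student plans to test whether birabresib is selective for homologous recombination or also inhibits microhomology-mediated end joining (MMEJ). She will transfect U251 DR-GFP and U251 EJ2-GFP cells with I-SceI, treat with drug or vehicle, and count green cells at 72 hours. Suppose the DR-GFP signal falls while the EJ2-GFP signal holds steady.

**Can she call the drug selective?**

No. Birabresib makes U251 EJ2-GFP cells fluoresce without I-SceI, and that added background could offset a decrease in repair.

**Which samples are missing?**

Each line needs drug and vehicle without nuclease, side by side at the assay's dose and duration. A rise in GFP-positive cells that is sizable relative to the usual I-SceI signal means the readout is confounded.

**How should she then assess MMEJ?**

She should use pre-cut, non-replicating reporter plasmids. Although these lack chromosomal context, they give her a workable assay to proceed with.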